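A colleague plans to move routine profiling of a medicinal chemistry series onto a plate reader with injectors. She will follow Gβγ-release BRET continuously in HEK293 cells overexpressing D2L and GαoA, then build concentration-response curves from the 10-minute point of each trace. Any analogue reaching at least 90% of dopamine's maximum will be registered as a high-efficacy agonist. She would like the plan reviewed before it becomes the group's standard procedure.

GαoA curves from cells like these can top out at dopamine's level even when the agonist is very weak. Efficient coupling probably lets a little receptor activation saturate the signal. Taking the 10-minute value from a continuous trace gives the same kind of measurement as an endpoint read, so the 90% rule risks registering weak and strong analogues together. Their potencies can still differ widely and are worth recording.

The procedure needs the following changes.

1. Add an assay that spreads the maxima. Arrestin recruitment gives plateaus from about one tenth of dopamine's up to its full height. A suitable transfection for a 10 cm dish is 0.25 µg D2L-NLuc, 5.5 µg YFP-β-arrestin2 and 2 µg GRK2. Leaving out the kinase can shrink the signal to roughly a third.
2. Qualify both assays before registering anything. Different laboratories get different answers here, so she should titrate dopamine and the weak partial agonist aripiprazole to about 10 µM on the new reader, comparing both assays at 10 minutes.
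3. Let that control govern the use of plateaus. Where aripiprazole draws level with dopamine, height cannot grade efficacy. Where it stays clearly below, low plateaus carry their usual meaning, though a stronger partial agonist can still pass 90%.
4. Keep bias as a separate calculation, because a tall GαoA curve and a short arrestin curve do not demonstrate it. One route is to fit Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n], with concentration A, efficacy τ and functional dissociation constant KA. Within each pathway, all agonists share the system maximum Em and slope n. She should subtract dopamine's log(τ/KA) from each analogue's, subtract the arrestin result from the GαoA result, and test whether the remainder differs from zero.

The plan is approved for potency, on condition that the aripiprazole control is added and arrestin maxima replace the 90% rule.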